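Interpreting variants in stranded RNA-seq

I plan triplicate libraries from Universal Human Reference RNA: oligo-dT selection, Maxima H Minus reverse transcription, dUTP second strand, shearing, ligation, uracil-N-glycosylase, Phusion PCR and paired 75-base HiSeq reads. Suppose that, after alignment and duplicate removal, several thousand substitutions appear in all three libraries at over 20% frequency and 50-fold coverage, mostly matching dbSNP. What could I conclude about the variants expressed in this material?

You could conclude that this material expresses thousands of real sequence variants, most of them known polymorphisms carried by the cell lines from which it was made.

Could Maxima H Minus have created them by miscopying? Reverse transcriptases make very roughly one error per 10,000 to 100,000 bases, scattered among independently copied molecules. Your calls require more than ten of 50 deduplicated reads to carry the same substitution, in three separate libraries. Even a tenfold worse error rate would fall far short of that, and copying errors would not preferentially match dbSNP alleles. The choice of enzyme therefore does not change the conclusion, and Phusion errors are rarer still.

Universal Human Reference RNA is pooled from ten cancer cell lines, so each allele fraction reflects both the genotypes of those lines and how much of that transcript each contributes. Report the values as expressed allele fractions in the pool, since they do not represent one individual's genotype. The list covers well-expressed polyadenylated transcripts and will omit alleles diluted below your 20% threshold.

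The dbSNP matches can be reported confidently as a set of expressed variants. The remaining minority are candidates that may include somatic mutations, alignment artefacts and RNA editing, the last appearing mainly as A-to-G changes on the transcribed RNA, which your stranded libraries let you recognise.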